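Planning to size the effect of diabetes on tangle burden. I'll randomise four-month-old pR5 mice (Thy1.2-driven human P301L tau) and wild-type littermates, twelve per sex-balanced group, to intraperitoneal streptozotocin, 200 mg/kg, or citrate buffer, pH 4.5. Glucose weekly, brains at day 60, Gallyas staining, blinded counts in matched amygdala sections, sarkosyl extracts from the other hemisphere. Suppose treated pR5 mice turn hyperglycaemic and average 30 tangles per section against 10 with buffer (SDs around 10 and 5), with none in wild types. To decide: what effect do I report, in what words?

Let's start with what we inject. The acidic citrate goes into both arms, so its effects cancel, but streptozotocin is an alkylating agent, and we should ask whether it could damage neurons directly. It enters cells mainly through GLUT2, clears quickly and crosses the blood–brain barrier poorly. A direct action on the amygdala large enough to triple tangles is therefore unlikely after an intraperitoneal dose.

Next we ask what 200 mg/kg does to the whole mouse. It destroys most beta cells and can injure kidney and liver, so we expect severe insulin deficiency, weight loss and possibly a lower body temperature. Cooling matters because it slows tau dephosphorylation. A brief chill at collection could shift a phospho-tau blot substantially, but it would not create twenty extra Gallyas-positive tangles per section, since those are assembled filaments. Weeks of cooling could contribute, though as part of the untreated diabetic state. We should record temperature, weight and deaths, and avoid crediting glucose alone.

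Now we size the effect, taking each mouse as one observation. The difference is 20 tangles per section, and with twelve mice per group its standard error is the square root of 125/12, or about 3.2. That gives a 95% interval of roughly 13 to 27. The ratio is 3, with an interval of roughly 2 to 4.3. More sarkosyl-insoluble tau in the other hemisphere would corroborate it.

So we report: "Streptozotocin-induced, insulin-deficient diabetes increased Gallyas-positive tangles in the amygdala of pR5 mice about threefold at 60 days, from 10 to 30 per section (difference 20, approximate 95% CI 13 to 27). No tangles were detected in wild-type littermates under either treatment." We describe this as an aggravation of tau pathology in predisposed mice.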